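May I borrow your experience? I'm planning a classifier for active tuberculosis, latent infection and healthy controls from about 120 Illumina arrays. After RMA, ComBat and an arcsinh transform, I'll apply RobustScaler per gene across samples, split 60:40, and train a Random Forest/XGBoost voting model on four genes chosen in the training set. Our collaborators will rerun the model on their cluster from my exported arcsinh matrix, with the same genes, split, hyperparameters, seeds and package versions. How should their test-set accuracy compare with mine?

The comparison depends on what travels in the exported file. Normalisation, ComBat and arcsinh are already fixed in its values, so both sites inherit them. RobustScaler comes afterwards and is left behind, which means the collaborators might repeat it, use another scaler or omit scaling.

That difference could matter for a distance-based or penalised linear model. RobustScaler, however, only subtracts a constant from each gene and divides by a positive constant, preserving the order and relative spacing of samples. Random Forest and XGBoost with its usual tree booster split on one gene at a time, so the thresholds move with the scale and the same samples fall on each side. The leaf values, probabilities and votes are then unchanged. For the same reason, fitting this scaler before splitting gives the trees no useful information about the test set.

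Numerical details are a smaller concern. Rounding on export or different parallel arithmetic could occasionally alter a nearly tied split. With about 48 test samples, one changed prediction would move accuracy by roughly two percentage points, but even that is unlikely with a full-precision export and the same row order, column order and label coding.

ComBat does use information from all samples, and it could inflate test accuracy, especially if diagnosis is supplied as a covariate. Any such optimism is carried in the shared matrix, so it affects both runs equally and cannot separate them.

The collaborators should therefore obtain the same test-set accuracy, most likely with identical predictions for every sample, whether or not they repeat the scaling. A gap of more than a borderline sample would suggest mismatched inputs or settings. Agreement will demonstrate computational reproducibility, while performance in new patients remains a question for an independent cohort.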